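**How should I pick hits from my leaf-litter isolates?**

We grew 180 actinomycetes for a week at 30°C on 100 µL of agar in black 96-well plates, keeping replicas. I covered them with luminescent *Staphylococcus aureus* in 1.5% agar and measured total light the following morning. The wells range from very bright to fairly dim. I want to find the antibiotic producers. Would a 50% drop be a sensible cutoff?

**Best answer:** Rerun from your replicas with the reporter in broth before choosing anything. In agar, cells can die above a strong producer yet survive around the wall, apparently because hydrophobic antibiotics diffuse poorly. Your reader counts that ring, so an excellent producer can look mediocre. A 50% cutoff won't rescue it cleanly, because nonproducers also dim reporters by competing with them.

1. Subculture overnight reporter 1:100 in LB at 37°C to an OD600 of 0.4.
2. Adjust to 5 × 10^7 CFU/mL, dilute 1:100 in nutrient broth, and add 100 µL to each week-old culture, in triplicate.
3. Include reporter-free blanks, reporter-only wells, known nonproducers and a known hydrophobic-antibiotic producer.
4. Incubate humidified at 30°C. Read at 24 hours, and at 48 for slower producers.
5. Accept only signals at or below the blank mean plus four blank standard deviations.

Check that your known strains fall on the correct sides, and image a plate for rings. Confirm hits by inhibition zones or extracts tested in broth, since darkness doesn't prove killing. Expect to miss weak producers.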